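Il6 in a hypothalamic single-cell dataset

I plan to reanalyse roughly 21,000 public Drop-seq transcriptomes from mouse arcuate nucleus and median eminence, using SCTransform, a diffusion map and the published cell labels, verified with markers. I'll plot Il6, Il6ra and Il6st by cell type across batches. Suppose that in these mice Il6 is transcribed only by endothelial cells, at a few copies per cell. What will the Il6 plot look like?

The plot will show a faint signal concentrated in endothelial cells, with other cell types at or very near zero. Most endothelial cells will also read zero, and the positive ones will usually have a single count. On a dot plot, expect a small endothelial dot. On a violin plot, expect a flat base with a few points above it.

This follows from how Drop-seq samples RNA. It recovers roughly a tenth of a cell's transcripts, and less with shallow sequencing. Three copies per cell would therefore give about 0.1 to 0.3 counts on average, so roughly 10 to 25% of endothelial cells would score positive. If the dataset holds a few hundred endothelial cells, that means a few dozen positives. Batches with very few endothelial cells may have none by chance.

With counts this sparse, could technical noise make other cell types appear to express Il6? A false count needs a source, mainly free RNA in the suspension or an endothelial cell sharing a droplet. Here Il6 is a scarce transcript made by a small minority of cells, so it contributes almost nothing to the free RNA. Doublets could supply an occasional positive elsewhere, but at a rate far below that in the endothelial cluster. Sampling noise mostly turns true positives into zeros, and it will not move the signal to a different cell type. SCTransform will not change which cell type stands out, and the diffusion map leaves the counts untouched.

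Plot the fraction of cells with a nonzero raw count alongside mean expression, and give the cell numbers for each batch. Endothelium should emerge as the Il6 source wherever it is adequately sampled, although the detected fraction will considerably understate how many of those cells express the gene.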